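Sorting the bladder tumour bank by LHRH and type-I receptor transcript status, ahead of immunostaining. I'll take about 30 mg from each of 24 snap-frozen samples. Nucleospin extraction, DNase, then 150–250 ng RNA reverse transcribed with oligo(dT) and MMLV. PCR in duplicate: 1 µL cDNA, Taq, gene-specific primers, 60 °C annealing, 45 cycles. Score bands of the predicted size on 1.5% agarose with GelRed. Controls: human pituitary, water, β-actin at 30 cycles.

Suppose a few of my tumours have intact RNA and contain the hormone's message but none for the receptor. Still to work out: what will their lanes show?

Intact RNA primed with oligo(dT) will give cDNA for β-actin and LHRH in these tumours, but none for the receptor. Extra cycles cannot amplify a template that is absent.

Could 45 cycles bring up a receptor band from something else? Genomic DNA would have to survive both the column and DNase, then give a product of the same size as the cDNA, which it cannot do if the primers flank an intron. Only a small fraction of the treated preparation enters each PCR, roughly 10 ng of RNA equivalent from a typical 20 µL reverse transcription, so this is unlikely to change the scoring. Mispriming is limited by annealing at 60 °C, and stray products would rarely match the predicted size in both duplicates. There may be some primer-dimer near the bottom of the gel, but that does not count as a band.

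Pituitary should give all three products, confirming that the receptor reaction works, and the water lanes should have none of them.

Each of these tumours will show a clear β-actin band, an LHRH band at the predicted size in both duplicates, and no band at the receptor position in either. I'll record them as LHRH-positive and type-I receptor-negative for the immunostaining.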